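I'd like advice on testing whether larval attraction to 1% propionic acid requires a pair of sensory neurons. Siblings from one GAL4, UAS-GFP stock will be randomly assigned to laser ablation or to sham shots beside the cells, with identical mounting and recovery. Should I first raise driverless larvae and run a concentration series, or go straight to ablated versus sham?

Rough handling is the obvious concern, but your shams undergo the same mounting and recovery.

You are also resting a loss of behavior on a single dummy treatment. That misleads when treated animals come from a different strain, whose own defects pass for the treatment's effect. It can happen with TNT silencing, where the active UAS-TNT strain can apparently blunt attraction without a driver. There you need a dose at which driverless active larvae behave normally, and a difference from both them and the inactive control.

Your groups, however, are randomized siblings of one stock. Anything their insertions do, they do to both, so a driverless cross has no strain difference to expose. Go straight to ablated versus sham at 1%, and test them in the same sessions.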